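Dear colleague,

A hasty immunologist can mistake a strong response for a weak one. Degrading an abundant protein puts more of its fragment on the cell surface, but can also raise the total of the carrier molecule, probably because fragments are scarce. Dividing by that total conceals part of the increase.

Any reference needs testing before it's trusted, which brings me to your plan.

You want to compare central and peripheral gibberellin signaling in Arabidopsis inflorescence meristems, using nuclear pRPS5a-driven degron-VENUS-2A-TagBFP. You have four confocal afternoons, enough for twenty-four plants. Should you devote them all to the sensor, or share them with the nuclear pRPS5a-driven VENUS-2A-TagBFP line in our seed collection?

You too will divide by a partner assumed to behave predictably, and wherever it doesn't, the effect is distorted. TagBFP is your carrier total, but your error runs toward exaggeration. This reporter's ratio drops at the center even without a degron, for unknown reasons, so you'd overestimate stem-cell signaling.

Share the afternoons. Reporting the two signals separately helps the immunologist, but wouldn't tell you how much VENUS to expect without degradation. Confirm that the degron-free line is expressed in this generation's meristems, then image twelve of each with identical settings. Map the control's dip, and claim higher central signaling only if the sensor's center/periphery ratio is convincingly lower.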